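An analyst trimming chondroitin sulfate sugar chains for mass spectrometry would naturally assume that overnight digestion finishes the job. But collecting the chains by charge also collects nucleic acids, which inhibit the trimming enzyme. Eight-sugar stubs can remain instead of six, and a search for the expected size misses them.

More generally, a preparation delivers bystanders along with its target, and these can hold back the next reaction.

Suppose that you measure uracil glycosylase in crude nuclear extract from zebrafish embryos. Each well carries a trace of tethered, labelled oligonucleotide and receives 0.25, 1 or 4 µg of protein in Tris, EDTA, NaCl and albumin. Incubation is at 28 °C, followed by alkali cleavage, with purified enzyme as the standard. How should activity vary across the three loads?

Again, an enzyme must work amid everything collected with the sample, which may suppress it.

| Role | Sugar analysis | Embryo assay |
|---|---|---|
| Reaction | Chain trimming | Uracil removal |
| Bystander | Nucleic acids | Probably proteins covering the DNA |
| False inference | Chains are absent | Embryos repair poorly |

Suspect weak activity that drops at the higher loads. With cultured-cell extract, the decline begins near 0.5 µg per well, though embryos may differ. The remedies differ too: the sugar analyst destroys the inhibitor with a nuclease, but a protease here would destroy the glycosylase as well.

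Instead, offer the proteins other DNA to bind. Begin with 1 µg/ml herring sperm DNA in samples and standards, and compare the three loads with and without it. If masking is responsible, cleavage should rise and become proportional to protein. Titrate this competitor at 4 µg of extract, and keep the lowest concentration that gives maximal cleavage without shifting the standards.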